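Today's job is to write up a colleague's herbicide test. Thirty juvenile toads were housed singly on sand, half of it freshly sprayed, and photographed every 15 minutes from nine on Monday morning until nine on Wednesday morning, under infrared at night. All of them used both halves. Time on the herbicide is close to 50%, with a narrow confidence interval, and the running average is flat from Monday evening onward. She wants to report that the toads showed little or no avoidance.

An even split makes me ask first how long the animals were watched. After only an hour or so, toads may not have moved or picked a resting place, and a product they avoid over a day can look neutral. An interval from such a test would say nothing about later behaviour.

These photographs span 48 hours, including two nights. Every toad sampled both surfaces, and the estimate settled long before the end, so that concern does not apply. The gaps between photographs are also fine, because scoring every quarter of an hour barely alters mean occupancy.

I will do the ordinary analysis. After dropping positions in the boundary strip, I will calculate 100 × treated positions / (treated positions + clean positions) for each toad. I will then compare the 30 values with 50% using a Wilcoxon signed-rank test and give the estimate with its interval.

Her reading is sound, and no repeat is needed. I will write that the toads showed little or no avoidance of this herbicide on sprayed sand over two days.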